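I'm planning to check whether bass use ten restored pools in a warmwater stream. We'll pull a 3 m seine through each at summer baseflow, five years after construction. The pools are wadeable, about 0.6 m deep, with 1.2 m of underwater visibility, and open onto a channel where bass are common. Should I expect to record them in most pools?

The obvious fear is that bass haven't had time to arrive, but five years beside a well-populated channel should be ample. I'd think harder about scoring success by what you can get hold of. An alert, mobile animal can be present and visible without ever being caught, and that probably accounts for many empty hauls. Expect your seine to miss bass in a good share of the pools that they use, making the restoration look less successful than it is.

You are likely to do better with a mask. Snorkeling often detects bass two to three times as frequently as a small seine, though sometimes the two are level. Don't let the modest visibility decide against it, because nets also detect less as water clouds. Depth improves snorkel detection up to about 0.4 m and does nothing for seining. Check that you can see more than 1 m horizontally, cover each pool upstream at about 2 m per minute in good light, and repeat at least once that summer.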